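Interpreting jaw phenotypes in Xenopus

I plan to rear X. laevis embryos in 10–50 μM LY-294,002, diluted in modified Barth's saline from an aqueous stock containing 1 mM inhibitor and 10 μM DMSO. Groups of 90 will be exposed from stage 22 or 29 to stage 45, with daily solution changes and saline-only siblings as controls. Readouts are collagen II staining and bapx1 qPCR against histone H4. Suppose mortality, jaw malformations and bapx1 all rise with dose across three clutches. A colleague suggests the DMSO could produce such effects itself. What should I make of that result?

The telling detail is that the DMSO in your stock is given in micromolar, whereas solvent toxicity is usually discussed in percent. Making 10–50 μM inhibitor from a 1 mM stock means diluting it 100-fold to 20-fold, so the embryos receive only 0.1–0.5 μM DMSO. Neat DMSO is about 14 M, which puts your highest exposure at roughly 0.000004% by volume.

Your colleague's suggestion has some logic, because the DMSO rises in step with the inhibitor and the saline controls contain none. A dose response alone therefore cannot separate the two. But harming Xenopus embryos generally takes DMSO concentrations of roughly 1% or more. Even 0.1%, a routine and well-tolerated vehicle level, is about 14 mM, or some 28,000 times your top concentration. Exposure through stage 45 cannot close that gap, since DMSO equilibrates with tissue water without building up, and each daily change simply restores the same trace level. It is not a credible cause of the deaths, the cartilage defects or the change in bapx1. Saline-only siblings are an adequate control here, and a matched vehicle group would be expected to look just like them.

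You should attribute the result to LY-294,002. Consistent trends across three clutches would mean that the compound dose-dependently increases mortality, disrupts jaw cartilage development and raises bapx1 relative to histone H4 in the surviving embryos. That fits a role for PI3K signalling in jaw development and in restraining bapx1 expression. Report the three outcomes by dose and starting stage, and state the final DMSO concentration in your methods so that readers can see how little was present.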